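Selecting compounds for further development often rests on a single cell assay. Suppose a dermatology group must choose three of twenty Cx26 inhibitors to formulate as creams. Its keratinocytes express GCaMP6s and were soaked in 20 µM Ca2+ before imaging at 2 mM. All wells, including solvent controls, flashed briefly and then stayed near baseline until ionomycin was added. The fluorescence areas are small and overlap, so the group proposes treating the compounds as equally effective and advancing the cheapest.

The shortlist should wait until the solvent controls respond fully. In keratinocytes, the early flash is normally followed by a prolonged wave that peaks after 2–3 minutes and contributes most of the area. Although 20 µM Ca2+ opens hemichannels, it can abolish this wave, so strong and weak inhibitors become hard to distinguish.

Verify both Ca2+ solutions, then equilibrate fresh, induced cultures at 60 µM for 15 minutes at room temperature. Take a 20-second baseline, record for ten minutes at 2 mM, and end with about 0.4 µM ionomycin. Divide the mean change from baseline by the peak ionomycin change, and integrate over those ten minutes.

Rank compounds by treated area relative to solvent area only when controls show both phases and separate clearly from wells given 100 µM flufenamic acid. Check any compound that drives traces below baseline by dye uptake.

Evidence for the loss is limited, and intracellular amplification is only a proposed explanation. The group should therefore try several starting concentrations on blocked and unblocked controls before repeating the whole panel.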